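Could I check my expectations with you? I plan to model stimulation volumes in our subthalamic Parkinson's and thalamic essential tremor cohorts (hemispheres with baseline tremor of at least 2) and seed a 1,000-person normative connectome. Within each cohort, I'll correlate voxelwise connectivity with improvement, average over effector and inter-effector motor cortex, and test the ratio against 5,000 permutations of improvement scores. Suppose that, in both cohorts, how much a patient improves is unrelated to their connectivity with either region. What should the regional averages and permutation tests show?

The subthalamic and thalamic targets may well differ in how strongly they connect to effector and inter-effector cortex, so could placement alone create a pattern? It could in a map of average connectivity, or if you pooled cohorts with different mean improvements. But you are correlating across patients within each cohort, which removes any connectivity preference shared by that cohort. Shuffling improvement scores also leaves every electrode and connectivity map in place, so that anatomy is built into the null distribution.

With no relationship to improvement, the voxelwise correlations will scatter around zero, with some smooth chance patches. A ratio of two near-zero averages can be large or change sign, but the permuted ratios will behave the same way.

So expect both regional averages to be near zero in both cohorts, with no reliable preference for either region. The observed ratios should be unremarkable among the 5,000 permutations, with each valid test having about a 5% chance of falling below p = 0.05.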